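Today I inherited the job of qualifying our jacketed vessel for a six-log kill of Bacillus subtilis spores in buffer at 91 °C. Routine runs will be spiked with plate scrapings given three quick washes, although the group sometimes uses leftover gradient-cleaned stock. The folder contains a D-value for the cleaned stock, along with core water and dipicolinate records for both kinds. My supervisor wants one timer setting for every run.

Multiplying the filed D-value by six would probably undertreat our routine spike. Lightly washed spores withstand wet heat better than purified ones, most noticeably when plate-grown, even if core water, calcium dipicolinate and germination match. Above all, I need kill times at each purity we use.

1. I will write down how each spike is made, including sporulation format, washes, sonication, gradient and preheating.

2. I will check microscopically for debris, clumps, vegetative cells and germinated spores, then pellet a suspension at OD600 50 and estimate supernatant protein at 280 nm. Rough guides are 0.3–0.8 mg/mL for crude material, 0.1–0.2 after repeated washing and under 0.01 after a gradient. These describe cleanliness but cannot predict a hold.

3. I will divide each of at least two independent harvests into crude and purified portions, matching spore counts, cold storage and any preheating.

4. I will heat them in our buffer at 91 °C, count survivors over time and plot log10(N/N0), the log of the surviving fraction. I will read off the time to −6. Only if the plot is straight that far can I use D = −1/slope and time = 6 × D.

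5. The slowest-dying preparation will set the timer, with the vessel's heating lag and a batch margin added.

6. I will verify using that preparation at the vessel's coldest point, with enough spores to reveal a six-log drop, and remeasure whenever our cleanup changes.

The evidence for this effect is limited to a few strains, mostly in dense aqueous suspensions at 90–93 °C, and preheating may have contributed. My matched portions will show how much it matters in our buffer. Protection by debris is unproven, and I cannot assume that breaking up clumps closes the gap. Nor is there an established multiplier that would spare me the measurements.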